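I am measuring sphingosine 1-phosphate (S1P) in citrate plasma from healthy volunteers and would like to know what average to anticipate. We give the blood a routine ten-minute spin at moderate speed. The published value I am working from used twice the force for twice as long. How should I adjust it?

The published protocol kept whole blood under high force for twenty minutes. At 2000 g or above, that can nudge S1P upward, possibly by squeezing erythrocytes, so your gentler preparation need not read higher.

Count your residual platelets first. Ten minutes at 1000–2000 g can eliminate their large contribution, but success varies by laboratory for unknown reasons. Only with removal confirmed should you anticipate a somewhat lower average. Reports conflict, so verify this by running both protocols on divided fresh draws, then scale the published value by exp(mean(ln(yours/theirs))).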